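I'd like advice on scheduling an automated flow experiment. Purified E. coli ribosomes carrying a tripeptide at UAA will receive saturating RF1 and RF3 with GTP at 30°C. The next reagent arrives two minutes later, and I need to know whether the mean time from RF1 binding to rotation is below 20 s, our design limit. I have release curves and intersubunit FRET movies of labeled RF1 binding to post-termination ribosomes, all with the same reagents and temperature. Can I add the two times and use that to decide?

The detail that matters is your temperature of 30°C. Ribosomes releasing very short peptides have an extra wait before rotation that is absent when RF1 binds again after termination. At 20°C it lasts about 30 s, enough to break your limit while your sum looked comfortable. At 30°C it contributes only about a second, which a 20 s limit easily tolerates. Your calculation is suitable, and the data you have are enough.

1. Fit the release curve to F(t) = A × (1 − exp(−kt)), after subtracting background. Here A is the final amplitude, and 1/k is the mean release time. Use that mean in the sum, because a half-time would be about 30% shorter.

2. In the movies, select RF1 arrivals on nonrotated ribosomes. Measure from the appearance of RF1 fluorescence to the FRET change that marks rotation. Leave out the gaps between visits, since your limit applies to time after binding.

3. Pool the intervals and obtain their mean with your normal dwell-time analysis. Repeated visits to the same ribosome can all contribute, and events cut short by bleaching or the end of a movie should be treated as censored.

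4. Calculate the estimate as 1/k plus the mean binding-to-rotation interval. The two measurements are independent, so combine their standard errors by taking the square root of the sum of their squares.

5. Compare the total with 20 s. With active RF1 and saturating RF3, expect a sum on the order of a second. That leaves a wide margin under the limit, and the two-minute incubation covers many mean waiting times.

Enter the sum in your protocol as an approximate time to rotation at 30°C, and program the next reagent for two minutes as planned.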